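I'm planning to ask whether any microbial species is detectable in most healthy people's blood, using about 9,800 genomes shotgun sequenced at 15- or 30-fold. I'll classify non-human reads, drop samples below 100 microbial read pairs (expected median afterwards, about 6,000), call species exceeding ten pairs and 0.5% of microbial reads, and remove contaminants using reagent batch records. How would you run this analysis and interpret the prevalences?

A microbial genome must survive blood fractionation, lysis, library preparation, human-read removal and classification before it is counted. Buffy-coat preparations leave plasma organisms behind, gentle lysis under-recovers tough cells, and RNA viruses never enter the library. These losses define what the survey covers, so sample type and extraction method should accompany the results.

The main concern is whether enough reads remain. At the median of 6,000 pairs, the 0.5% rule requires about 30 pairs, while the ten-pair rule governs below 2,000. At 30-fold human coverage, 30 pairs corresponds roughly to one bacterial genome per several thousand white cells, or around a thousand genomes per millilitre. Sparse, transient bacteraemia will be missed, but a species consistently supplying even a few percent of the microbial reads will pass comfortably. Samples near the 100-pair floor are less sensitive, yet concealing a species otherwise detectable in most people would require such samples to dominate, which the median argues against. Prevalence can be checked in the better-covered half.

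Decontamination could also discard a real species that happens to track a cohort's reagents. A species present in most people should, however, persist across kits and lots, making this an unlikely way to lose a common resident. Conversely, a contaminant shared by all lots could survive, so any widespread survivor needs comparison with blanks or independent extractions.

The analysis can proceed as planned. Remove human and low-complexity reads, classify, apply the thresholds, filter by lot association and correlation with known contaminants, and confirm remaining species by alignment spread across their genomes. Report prevalence among retained samples, by cohort and depth, along with the number excluded. The likeliest result is sporadic detections, with no species near 50%. That would support the absence of a commonly detectable blood species at this sensitivity, without establishing sterility or showing that detected DNA came from living organisms.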